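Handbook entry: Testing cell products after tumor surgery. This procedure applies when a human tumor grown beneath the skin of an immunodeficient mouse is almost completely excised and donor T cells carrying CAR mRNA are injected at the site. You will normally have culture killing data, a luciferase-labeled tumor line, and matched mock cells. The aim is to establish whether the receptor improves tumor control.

Most people would first count remissions at one month, but unexpanded mock cells alone can clear roughly 80–100% of these tumors, hiding any benefit.

1. Make change in log bioluminescence over days 2–8 primary, because mock regression generally starts later.
2. Image postoperatively and every two days, comparing against same-donor mock cells to isolate the receptor's contribution.
3. Consider five days of expansion, which tends to reduce background clearance.
4. Pilot each donor before fixing the window, because evidence is thin and the timing assumes two doses of expanded cells.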